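In flow synthesis of ceria nanoparticles from cerium acetate in benzyl alcohol and oleylamine, co-feeding water prevents the clogging that occurs when the mixture is pumped alone, even though the water boils in the hot tubing. Rejecting water as a carrier because the reactor exceeds 100 °C therefore discards a working method.

The water splits the mixture into droplets. Steam may keep the tube clear by adding pressure between them, although segmentation alone might be enough.

This recipe is workable, though not known to be the best:

1. Dry cerium(III) acetate hydrate for 10 min at 130 °C. Stir 1.4 mmol with 21 mL benzyl alcohol and 9 mL oleylamine at room temperature.
2. Arrange fluoropolymer tubing of 1 mm bore with 3 m at 120 °C, 3 m at 180 °C and 3 m at room temperature. Secure the outlet in a vented receiver behind a shield in a fume hood.
3. Using a peristaltic pump, feed precursor at 2 mL/min and water at 1.5 mL/min through an unheated T-fitting.
4. Wash the particles three times with ethanol and cyclohexane, then vacuum-dry them at room temperature.

Expect roughly 16 mg of powder per minute, about twenty times the rate of a 10 mL batch. About a fifth of that mass is water, organics and carbonate, so correct yields by thermogravimetry. The particles are single crystals shaped like batch particles but larger, about 6 nm against 3 nm.

The method works for up to about 200 mL of feed. Whether it extends to longer runs, higher concentrations, or other precursors, solvents or oxides isn't established. For longer runs, watch for deposits. For a changed feed, confirm that the chemistry tolerates water, then run it with and without water, using fresh tubing, equal total feed rates and equal precursor volumes. Watch the outflow and tube walls, and check the product's yield, crystal structure and size. If the precursor alone flows freely and gives suitable particles, skip the water. If only the water run does, keep the water. If both clog, try a more dilute feed or wider tubing.

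Single-phase flow remains appropriate when everything stays dissolved. Suppressing boiling with back pressure makes the heating time predictable, but it needs pressure-rated equipment, and its effect on clogging isn't established. For small amounts of 3 nm ceria, use a flask. For continuous production where 6 nm is acceptable, co-feed water and let it boil.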